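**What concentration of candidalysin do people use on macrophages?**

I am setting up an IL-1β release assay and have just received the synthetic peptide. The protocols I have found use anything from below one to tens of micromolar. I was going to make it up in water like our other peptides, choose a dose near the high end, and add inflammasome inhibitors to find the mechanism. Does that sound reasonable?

**Best answer**

Settle the solvent before the dose. This peptide is hydrophobic, and water can leave much of it as 2–10 µm clumps. You then need far more to see an effect, and macrophages that swallow the clumps may switch on NLRP3. Your inhibitors would work, but possibly against an artefact.

Put pure DMSO on the dry powder, at 302 µL per mg of actual peptide, for 1 mM. Topping up a water stock with DMSO won't do the job. Make your series in DMSO at 100 times the target, dilute 1:50 into serum-free medium, and mix 50 µL with the 50 µL already on primed cells. Controls need the same 1% DMSO, which your cells must tolerate.

Try 0.1–10 µM for three hours and measure LDH too. Expect the useful range to be about 1 µM or under, as higher doses can yield less IL-1β.

Look for clumps at 200× before trusting any mechanism. Labs don't all see the same thing, so try both solvents with 2 µM MCC950, added an hour ahead, and a nigericin control. Be suspicious if it blocks only the clumpy preparation.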